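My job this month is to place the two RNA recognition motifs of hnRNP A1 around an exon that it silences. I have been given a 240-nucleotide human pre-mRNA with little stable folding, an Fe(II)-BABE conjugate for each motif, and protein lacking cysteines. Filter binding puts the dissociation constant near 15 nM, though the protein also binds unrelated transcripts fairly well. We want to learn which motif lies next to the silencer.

That promiscuity matters. With only purified components, the conjugate can settle and cut all along the exposed transcript. I would normally avoid extract because it soaks up radicals, but a little can make the real cuts clearer, probably because other RNA-binding proteins take up the poor sites. So my main decisions are to include dilute nuclear extract and to supply about ten conjugates per RNA, even though filter binding suggests fewer would do.

1. I'll heat the RNA briefly to 95°C, snap cool it, and use it at 0.1 µM in 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂.
2. I'll include 9% (v/v) splicing-competent nuclear extract, plus 1 mM ATP and 20 mM creatine phosphate, whose necessity is untested. Reticulocyte lysate won't do, as its catalase removes peroxide.
3. Parallel 33 µL reactions will get 0.9 or 1.2 µM conjugate. Controls will get mock-conjugated cysteine-free protein in identical extract.
4. I'll allow 30–45 minutes at 30°C, followed by 5–10 minutes of chilling.
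5. I'll add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave the tubes on ice for 10 minutes.
6. One volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol will stop cleavage before RNA recovery and primer extension.
7. I'll scale lanes by their unchanging background bands and divide each band by its control. Ratios of 2 or more are strong, while 1.2–2 is weak and needs replication.

The case for extract is narrow and qualitative, so I can't predict the gain. I'll run a dose series with and without it and adopt the condition whose ratios are consistently highest. If strong cuts stay scarce, A1 may be binding in several registers, and I'll try a substrate with fewer sites.

Finally, both variants must still silence the exon, and mutating the motif's binding face or its RNA site should erase the cuts. Even then, a contact need not be required for silencing.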